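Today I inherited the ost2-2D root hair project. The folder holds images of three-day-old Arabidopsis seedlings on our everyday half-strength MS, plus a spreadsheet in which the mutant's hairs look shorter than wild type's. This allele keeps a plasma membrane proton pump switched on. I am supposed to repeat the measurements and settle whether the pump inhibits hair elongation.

Our recipe has only 0.5 g/L MES, too little for a root that keeps pumping acid. The mutant could be shortening its hairs by souring the agar, and more replicates would simply reproduce that. I'll pour 10 mM MES plates (2.13 g/L monohydrate) beside the everyday ones, both at pH 5.7, and grow both genotypes on each for three days. Then I'll test whether the length gap depends on buffer. If the mutant draws level or pulls ahead at 10 mM, I'll favour medium acidification as the explanation.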